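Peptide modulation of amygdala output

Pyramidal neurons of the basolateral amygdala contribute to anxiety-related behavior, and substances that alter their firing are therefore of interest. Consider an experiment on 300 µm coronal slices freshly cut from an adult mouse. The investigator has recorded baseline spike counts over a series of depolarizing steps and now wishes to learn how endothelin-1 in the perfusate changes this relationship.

Work at about 200 pM, made by adding 100 µL of 100 nM peptide to 50 mL of perfusate. Expect partly reduced firing and recordings that last beyond half an hour. The customary nanomolar doses fail because slice vessels remain contractile. At 1 nM and above they narrow, recordings deteriorate and spikes disappear, so silence is no proof of neuronal signaling. Because this boundary is only loosely established, image a large neighboring vessel throughout application, and reduce the dose if it constricts or the tissue moves.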